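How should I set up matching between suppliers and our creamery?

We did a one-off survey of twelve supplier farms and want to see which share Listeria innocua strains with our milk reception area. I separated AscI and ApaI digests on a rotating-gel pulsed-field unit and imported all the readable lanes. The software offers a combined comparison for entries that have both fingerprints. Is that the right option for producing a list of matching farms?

Best answer: Start with AscI alone. Whatever the apparatus, certain L. innocua clones produce no usable ApaI fingerprint, so that option could discard your commonest reception strain along with every farm match to it. Remake the plug for each ApaI failure and retry once, including a strain that ApaI reliably cuts. If that control works and the new plug digests only with AscI, enter "ApaI non-typeable" as a result and keep it in the type definition. Check that the software retains these entries, and treat their farm links as provisional until sequencing supports them.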